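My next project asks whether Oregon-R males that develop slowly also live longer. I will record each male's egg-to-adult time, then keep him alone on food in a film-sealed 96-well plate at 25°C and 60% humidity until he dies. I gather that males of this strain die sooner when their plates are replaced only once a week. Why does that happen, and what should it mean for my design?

The cause has not been identified. Droplets are said to form and merge on the plate surfaces, so condensation is one candidate. Food that dries or spoils is another. A transfer replaces food, walls and film at once, so its benefit cannot separate these ideas.

The effect itself is established. Under your conditions, Oregon-R males survive four weeks less well on weekly changes than on changes every 2–3 days, and 48- or 24-well plates are no remedy. Housing deaths could blur or distort the relationship you want to measure, so I would proceed as follows.

1. Dispense 170 µL of food per well and seal the plate. Aspirate each male in, without anesthesia, through a cross cut in the film. This is simply one setup that works.
2. Transfer every male to a fresh plate every 2–3 days. Keep his well position and plate label so that he stays linked to his development time.
3. Give early and late developers the same intervals between transfers. Otherwise, time spent in old plates could vary with the very trait you are studying.
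4. Keep males from the same cultures in ordinary vials alongside, and score deaths on the same days. Frequent changes improve survival through four weeks, but have not been shown to deliver a full lifespan. If the plated males fall short, do the study in vials, with one male in each.
5. If you later add females or another strain and hope to change their plates weekly, first house each strain and sex on both schedules for four weeks. Use at least two plates per schedule and count deaths on matching days. Accept weekly changes only if survival is similarly high on both, and only for assays that long. Any group compared with your Oregon-R males must share their schedule.

For this project, budget for three transfers a week and a parallel set of vials.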